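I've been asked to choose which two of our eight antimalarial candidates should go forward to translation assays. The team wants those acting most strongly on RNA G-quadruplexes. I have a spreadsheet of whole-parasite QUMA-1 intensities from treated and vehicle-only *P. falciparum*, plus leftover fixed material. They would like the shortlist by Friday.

First I must digest parallel, permeabilised samples from every treatment, vehicle included, with DNase or RNases A and T1, alongside buffer controls, for an hour at 37°C before staining. QUMA-1 prefers RNA in human cells, but much of its parasite signal appears to be nuclear DNA, so the spreadsheet could favour compounds that merely stall replication. That rests on little evidence, and my digests will test it. I'll shortlist on changes in RNase-sensitive, DNase-resistant signal at matched stages. Without that, I can't say any compound affects RNA quadruplexes.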